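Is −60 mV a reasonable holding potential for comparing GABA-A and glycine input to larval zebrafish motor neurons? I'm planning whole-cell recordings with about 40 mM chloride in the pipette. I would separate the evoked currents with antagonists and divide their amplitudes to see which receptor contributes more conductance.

That depends on where they reverse. In mouse cochlear nucleus, GABA-A can reverse 10–15 mV below glycine, so an ordinary holding potential can nearly erase one component. Results vary by lab, so test your fish.

In about five cells, record current-voltage curves before and after strychnine, subtracting to get glycine. Compare the zero crossings, allowing for error and drug-free drift. If they clearly agree, pick one voltage well away from them. Otherwise, although the gain in accuracy is unmeasured, compare the two slopes at −60 mV in each cell.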